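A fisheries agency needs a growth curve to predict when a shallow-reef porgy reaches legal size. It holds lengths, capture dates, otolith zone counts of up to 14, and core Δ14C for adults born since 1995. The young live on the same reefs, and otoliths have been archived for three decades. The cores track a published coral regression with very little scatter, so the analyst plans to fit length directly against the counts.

An immediate fit could put every length at too young an age, making the fish seem to reach legal size early. The reason follows from how a core gets its carbon.

A core records the water at its formation date t. During the decline, local otoliths follow F(t) = a − bt, where b is positive. A coral records its own patch of water, so a parallel coral series follows C(t) = a + d − bt. The offset d adds no scatter and is invisible in R².

If a core matches the coral at its assigned date T, then a − bt = a + d − bT, giving T − t = d/b. Capture date is fixed, so:

Estimated age − true age = −d/b.

For illustration, d = 5‰ and b = 2.3‰ per year make ages about two years too low. Geography cannot supply d, since even a coral near a river may read high. It must come from otolith material whose date needs no adult zone count.

1. Select 25 to 30 archived specimens from several sites across the three decades. Take whole age-0 otoliths, or mill adult edges about 0.2 mm deep on the ridges flanking the sulcus.
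2. Assign each its formation midpoint and fit F with 95% prediction intervals.
3. Compare C and F over common years. If their slopes differ, d depends on date.
4. Date each core as capture year − zone count + spawning time as a year fraction + half the sampled period in years.
5. Adding k years of age moves that date to T − k, so compute S(k) = Σ[core Δ14C − F(T − k)]² for each integer k from −3 to 3.
6. Fit growth to the existing counts if S is lowest at zero. Otherwise, re-examine the sections first, with positive k indicating underageing.

Adjacent shifts may be indistinguishable, in which case carry both into the estimated age at legal size. Experience with this approach covers only a few shallow-reef species in one region, so the agency needs its own measurement of d.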